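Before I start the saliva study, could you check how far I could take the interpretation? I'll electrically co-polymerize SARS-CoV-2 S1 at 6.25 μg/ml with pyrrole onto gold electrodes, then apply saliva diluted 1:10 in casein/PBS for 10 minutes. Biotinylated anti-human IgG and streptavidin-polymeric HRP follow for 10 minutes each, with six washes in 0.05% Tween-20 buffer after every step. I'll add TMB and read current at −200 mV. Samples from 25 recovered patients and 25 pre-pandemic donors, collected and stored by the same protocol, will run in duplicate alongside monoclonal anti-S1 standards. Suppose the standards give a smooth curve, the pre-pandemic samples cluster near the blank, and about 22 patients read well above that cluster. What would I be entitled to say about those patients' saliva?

Consider what an IgG molecule in your sample encounters. It is diluted into near-neutral casein buffer, has ten minutes to find S1, and then faces about twenty minutes of labelling plus the washes. That is gentle treatment, and an antibody with good affinity, particularly one bound by both arms, should stay put. The short incubation will miss some scarce or weak antibodies, which costs you sensitivity without creating positives.

Could it stick to the polypyrrole instead? The polymer can adsorb protein, and saliva contains sticky mucins and its own peroxidase. But your pre-pandemic saliva brings those same components to the same surface and reads near the blank. To explain your result, background would have to be much higher in 22 patients and in virtually none of the identically handled donors. Modest differences in total IgG or storage age are unlikely to do that, especially with casein and Tween present. An S1-free electrode would be a useful confirmation, but I would expect it to read low.

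The antibody also needs to find recognizable S1 after electropolymerization. Some epitopes may be buried or altered, but the monoclonal curve shows that at least its epitope survives, and the separation between groups suggests that enough others do too.

You would be entitled to say that about 22 of 25 recovered patients have detectable S1-binding IgG in their saliva. That is 88%, with a 95% interval of roughly 70 to 97%, and the cutoff would need validating on new samples. Report levels as monoclonal equivalents, since polyclonal antibodies differ in affinity. Most salivary IgG leaks from blood through the gums, so this does not demonstrate local production or secretory IgA. Nor does it establish neutralization, protection or current infection, and vaccination could give the same signal. The other three patients are below your cutoff, which need not mean they lack antibody.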